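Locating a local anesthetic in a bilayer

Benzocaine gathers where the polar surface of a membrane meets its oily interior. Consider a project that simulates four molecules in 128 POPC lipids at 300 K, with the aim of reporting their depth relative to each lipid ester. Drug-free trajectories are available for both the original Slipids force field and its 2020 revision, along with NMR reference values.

Measure the ester depths in the drug-free membranes first. With z measured from the midplane, mean |z(sn-2)| − |z(sn-1)| should be positive beyond its block-averaged uncertainty. Next, compare upper-chain order with NMR, hydrogen by hydrogen.

The revision looks attractive because its glycerol order improves and its area holds steady. Yet it erases the ester offset, splits the sn-1 C2 and C3 hydrogens, and roughly quadruples that chain's order error. Start from the original. Since the expected offset rests on structural reasoning, verify chain-specific benzocaine results with both versions.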